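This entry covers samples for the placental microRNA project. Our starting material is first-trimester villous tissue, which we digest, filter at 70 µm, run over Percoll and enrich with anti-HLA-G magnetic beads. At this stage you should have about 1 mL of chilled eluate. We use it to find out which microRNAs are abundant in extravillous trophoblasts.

A microRNA profile pools everything lysed, including syncytiotrophoblast fragments that digestion releases. These stain weakly for HLA-G and can persist through filtration, Percoll and selection.

1. View a Hoechst-stained drop under the microscope, because multiple nuclei within one large body identify a fragment.
2. Score several hundred objects every time, since carryover is not well characterised.
3. Micropipette the small, single-nucleus cells into fresh buffer, because size distinguishes what the beads do not.
4. Reinspect them before lysis, since one stray fragment adds several cells' worth of RNA.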